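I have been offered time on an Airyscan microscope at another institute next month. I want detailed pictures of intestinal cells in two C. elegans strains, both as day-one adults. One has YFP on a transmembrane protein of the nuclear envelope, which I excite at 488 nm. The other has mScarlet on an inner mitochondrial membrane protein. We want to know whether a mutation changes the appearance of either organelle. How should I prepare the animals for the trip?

Fix the envelope strain in hot water, and take the mitochondrial strain alive. Bringing everything alive seems safest, but autofluorescent gut granules will crowd your YFP rings, and better resolution will not remove them. A short treatment at 95°C almost abolishes their emission under 488 and 561 nm light while usually sparing nuclear membrane reporters. Mitochondrial reporters become dim or disordered, even those in the inner membrane, and could mimic a phenotype. Soluble, peripheral membrane and nuclear interior tags also suffer.

Work out the conditions at home, treating the handling details as starting points.

1. Collect the adults in S medium, rinse them, and draw the liquid down to a minimum in a 1.7 ml polypropylene tube. Use no levamisole here, since it can produce elongated nuclei that you might blame on the mutation.
2. Pipette in about 1 ml of water from a 95°C block.
3. Give separate tubes anything from a few seconds to a minute. Cool each promptly, allow settling, and change back to S medium.
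4. Mount on grooved 10% agar, cut smaller than the coverslip, with a beeswax seal. Select the briefest treatment that extinguishes the granules.
5. In the same session, image living siblings in 3 mM levamisole, keeping acquisition and display settings constant. Include untagged animals prepared both ways.
6. From the untagged intestines, compute (fixed mean − background)/(live mean − background). You want a value far below one.
7. For both genotypes, confirm that fixed rings match live rings in outline and brightness wherever granules are absent.
8. Keep the travel batch at 4°C with sodium azide. The signal should change little over six months.

Do not skip the comparison, because the method rests on little quantitative evidence and is untested for blue autofluorescence. Expect a rounded gut lumen and an apparently collapsed excretory canal as effects of the heat.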